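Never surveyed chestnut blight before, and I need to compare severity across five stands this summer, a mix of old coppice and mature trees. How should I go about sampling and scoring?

I'd score about 50 trees or stools per stand, taking the five nearest to each of ten points on a randomly placed grid. Treat each stool as one individual, examining up to three randomly chosen stems, including dead ones.

• Record diameter, growth form and whether each stem is alive.

• Count cankers on the lowest three metres, separating active ones (sunken, orange, often with shoots below) from swollen, healing ones, which suggest hypovirulence.

• Score crown dieback with binoculars as none, up to 25, 50, 75 or over 75 per cent, or dead.

Compare dieback and the proportion of stems with active cankers, keeping coppice and mature trees separate because thick bark hides cankers. Practise on 20 trees first, disinfect kit between stands, and check whether blight is notifiable locally, as it is in Britain.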